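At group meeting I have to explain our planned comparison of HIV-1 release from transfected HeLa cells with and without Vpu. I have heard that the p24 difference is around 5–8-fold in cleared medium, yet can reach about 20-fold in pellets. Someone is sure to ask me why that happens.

The cause isn't settled, and labs disagree on the result itself. Restricted cells might release a greater share of their p24 in unpelletable form, which the ELISA still detects. Uneven transfection or losing part of the small pellet might also inflate the pellet ratio. To learn whether pelleting matters in our hands, I will assay input, pellet and remainder from the same supernatants in matched buffer, confirm that they add up, and compare total production using cell-associated p24. If the ratios differ, I'll show both with recovery.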